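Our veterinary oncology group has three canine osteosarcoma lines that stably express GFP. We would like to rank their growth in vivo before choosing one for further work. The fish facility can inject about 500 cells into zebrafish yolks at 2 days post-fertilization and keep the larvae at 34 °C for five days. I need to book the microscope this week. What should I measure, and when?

The natural first move is to book the first and last days and rank the lines by fold change. That could rank their tolerance of yolk or their resistance to clearance instead of their capacity to grow. Cells that expand readily at other sites may increase, remain unchanged, or steadily disappear in yolk.

Timing can mislead you too. Mouse B16 melanoma at 31 °C can roughly double over three days, then lose burden abruptly when the fish are 5 to 6 days old. Laboratories have had mixed results, and your dog cells at 34 °C may never peak, so begin with a pilot.

1. Split each line between the yolk and the perivitelline space, using one cell preparation and one temperature. Give this priority, because location can decide whether a line grows at all.
2. Book the microscope for injection day and every day afterward. Label images with both graft age and fish age.
3. Multiply projected tumor area by mean fluorescence and add up all deposits to obtain B. Verify that B is proportional to injected cell number for each line, then graph 100 × B(t)/B(0).
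4. Choose a common site that supports growth. Where the pilot peaks, specify that day before the main experiment and report both B(peak)/B(0) and B(final)/B(peak). Where it does not, use B(final)/B(0).
5. If signal falls, find a tolerated dexamethasone dose and run it alongside vehicle. The drug averts the B16 decline, suggesting an immune cause, although it cannot identify the cells involved. If your decline continues, check that the drug works, the larvae are healthy, and GFP is retained.
6. Tally distant foci independently, since shrinking grafts can still spread. If vessel exit matters, inject a separate group pericardially and divide extravasated area by total tail tumor area at 12 hours.

State the site, temperature, and time window with your ranking, because it may change under other conditions.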